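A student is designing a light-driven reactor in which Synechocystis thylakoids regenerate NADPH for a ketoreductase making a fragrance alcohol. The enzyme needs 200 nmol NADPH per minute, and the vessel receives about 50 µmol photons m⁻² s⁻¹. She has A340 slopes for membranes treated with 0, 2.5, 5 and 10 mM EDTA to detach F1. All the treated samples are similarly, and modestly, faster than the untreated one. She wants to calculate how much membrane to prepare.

**1. Should she size the reactor from her present slopes?**

No, because they understate what the membranes can deliver. EDTA releases proton backpressure but also detaches phycobilisomes, which collect much of the light. In a dim vessel the two changes largely cancel, so different doses look equivalent. Expect about a third more activity from stripping alone, but around double if the antennae are replaced afterward.

**2. How does she obtain the right rate?**

First, she treats lysate in 0.8 M potassium phosphate (pH 7.0, 20 °C) with 2% Triton X-100 for 30 minutes. She clarifies it, runs a 0.25–2 M sucrose step gradient (150,000 × g, 16 hours), and collects the blue phycobilisomes between 0.75 and 1.0 M. In mg/mL, phycocyanin is (A615 − 0.474 × A652)/5.34 and allophycocyanin is (A652 − 0.208 × A615)/5.09.

Second, she suspends membranes at 20 µg chlorophyll/mL in 10 mM sodium phosphate (pH 7.5), 5% sucrose, 5% betaine and 5 mM ascorbate. After an hour with 10 mM EDTA at 4 °C, she sonicates on ice for six 30-second bursts at 50% duty. She washes twice (150,000 × g, one hour), substituting 10 mM MgCl₂ for EDTA thereafter.

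Third, and most importantly, she reconstitutes both stripped and control membranes. Each milliliter contains 5 µg chlorophyll plus phycobilisomes supplying about 18 µg phycocyanin and 9 µg allophycocyanin. She pellets them after 20 minutes in darkness at room temperature.

Finally, she follows dark-corrected A340 at 30 °C with 5 µg chlorophyll/mL, 10 µM ferredoxin, 1 µM ferredoxin-NADP⁺ reductase and 2 mM NADP⁺, raising the antenna dose until the rate saturates.

**3. When can she calculate the amount?**

She can proceed when her rate approaches that of reconstituted, unstripped membranes with 2 mM ADP and 5 µM FCCP. A shortfall calls for F1 and phycobiliprotein immunoblots. Required chlorophyll equals demand divided by specific rate, so roughly 100 nmol per minute per mg would mean 2 mg. That reference covers only one strain and intensity, so she should confirm it in her vessel.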